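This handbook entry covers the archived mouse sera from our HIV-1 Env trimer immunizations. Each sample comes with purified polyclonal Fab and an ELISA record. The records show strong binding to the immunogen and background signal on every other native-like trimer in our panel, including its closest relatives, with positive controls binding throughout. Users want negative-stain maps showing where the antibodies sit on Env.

Use the immunogen as the sole probe for this collection. When sera cross-react, a separate complex with a related trimer can expose conserved gp41 responses missed on the immunogen, and the two maps should be merged. That benefit requires antibodies that bind the second trimer. These sera show no such binding, so additional grids would be expected to contain bare Env.

1. Match each Fab tube to its ELISA record, because the choice of probe rests on that result.
2. Incubate 15 µg immunogen with 0.5–1 mg Fab overnight. The large excess is needed because only a fraction of serum Fab recognizes Env.
3. Purify by size exclusion, since free Fab clutters the images.
4. Stain and collect similar particle counts for all samples, so that detection is comparable.
5. Classify the particles, assign epitopes and log disassembly, because broken trimers reduce what can be mapped.
6. Report the sites observed and name the probe. List other sites as not detected, and check important ones by competition, because imaging always has a detection limit.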